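Any cell biologist would assume that a fair comparison means identical cultures. But grow stem-cell-derived lung alveolar cells with the supporting fibroblasts that primary cells need, and they start losing their identity markers. You end up underestimating how alike the two kinds of cell are.

Now take a cell fusion assay, where a peptide replaces the missing end of a receptor. Follow the intact receptor's schedule and you can see little rescue, probably because the shortened one is slow to engage. Give it its own holding period with peptide, and rescue improves. Both times, equal treatment favours whichever candidate the method was designed around.

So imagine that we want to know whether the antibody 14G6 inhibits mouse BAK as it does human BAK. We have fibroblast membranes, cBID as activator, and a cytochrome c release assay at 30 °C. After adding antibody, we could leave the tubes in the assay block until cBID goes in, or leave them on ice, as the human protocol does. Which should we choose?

Copying the protocol sounds rigorous, but ask whose needs it reflects. A second candidate may be far from its best under the first one's conditions. Ice is our version of the fibroblasts, or of the intact receptor's schedule, and mouse BAK is the disadvantaged party. It binds this antibody slowly, possibly because a loop has to swing clear. Keep it cold and much is still free when cBID starts an irreversible process. You would announce that the antibody doesn't cross-react, and you would be wrong.

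Unlike the lung cells, both our candidates can share a suitable condition, so choose the block. Give both species 0.1 mg/mL antibody for 30 minutes at 30 °C, and only afterwards add cBID. Run ice alongside for comparison. Since heat can activate BAK, include warmed tubes without cBID. Then confirm binding by native gel shift, and state the pre-incubation temperature with your verdict on reactivity.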